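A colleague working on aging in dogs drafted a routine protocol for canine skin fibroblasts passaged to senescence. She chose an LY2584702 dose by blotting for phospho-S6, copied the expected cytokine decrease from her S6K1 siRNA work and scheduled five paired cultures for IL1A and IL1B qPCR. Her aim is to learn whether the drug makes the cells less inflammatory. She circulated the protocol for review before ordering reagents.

Her two inputs come from different perturbations: siRNA removes the kinase protein, while the blot records the drug's effect on one substrate. They need not agree about cytokines. During RAS-induced senescence in human fibroblasts, loss of either S6K lowers cytokines with phospho-S6 largely preserved, yet LY2584702 suppresses that signal with little effect on IL1A or IL1B. The explanation is unsettled, and only a pilot can show whether aged dog cells follow this one model.

The main revision is to replace the siRNA effect with a cautious guess of 20%, equivalent to 0.32 cycles, while allowing for no response. She should divide independent pilot cultures between drug and vehicle, find the standard deviation s of the ΔCt differences and schedule 9.5(s/0.32)² + 3 pairs. That provides roughly 80% power at two-sided α = 0.025 per transcript. Should s be 0.45, she needs 22 pairs, and her five would suffice only for a halving.

She should also add Torin1 and dual S6K knockdown controls, and confirm that phospho-4EBP1 and arrest survive LY2584702 treatment.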